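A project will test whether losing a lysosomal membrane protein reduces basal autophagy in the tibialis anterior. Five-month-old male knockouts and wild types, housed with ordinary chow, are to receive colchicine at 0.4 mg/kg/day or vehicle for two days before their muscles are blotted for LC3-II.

**Where does the signal come from?** Colchicine slows LC3-II removal, so the increase over vehicle estimates flux. Without an increase in either genotype, their similarity is uninformative.

**What should be established first?** Confirm that your fed wild types accumulate LC3-II. They usually do, but findings vary among labs. If yours respond, compare fed animals.

**What if they don't, despite sound technique?** Hold the dose, as 0.6 mg/kg can be fatal. Add ethically approved, monitored colchicine and vehicle groups fasted during treatment, and interpret their difference as induced flux.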